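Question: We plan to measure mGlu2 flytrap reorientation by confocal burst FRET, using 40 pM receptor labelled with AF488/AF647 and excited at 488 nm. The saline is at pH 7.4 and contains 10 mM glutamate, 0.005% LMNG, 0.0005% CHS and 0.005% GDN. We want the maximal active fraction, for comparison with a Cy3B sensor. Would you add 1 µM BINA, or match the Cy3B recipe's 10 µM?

Best answer: Most people would fear underdosing, but with your saturating glutamate and those detergents, 1 µM is reported to give full reorientation.

I would look instead at carrying a concentrated ingredient into a different optical measurement. Anything that responds in the detection window gets counted along with the target, and weak targets suffer most. In NMR of fecal extracts, a broad background, probably from large molecules, adds to small metabolite peaks and can create differences between groups that do not exist.

Your small peaks are single-receptor bursts, and 10 µM BINA would outnumber their source 250,000-fold. Even slight emission could drown the dimmer ones, while uncorrected counts in the donor channel would pull FRET downward. You might decide that the two sensors behave differently when only their backgrounds do.

Choose 1 µM. BINA is usable at 10 µM under green light but raises the background at 488 nm, probably through its own fluorescence. The evidence is qualitative, so measure protein-free blanks with and without it at your working power. With a 0.16 ms interphoton limit, you need rates well below about 6 kHz. Subtract background for each condition and channel, then compare the sensors by state populations, stating the dose used with each.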